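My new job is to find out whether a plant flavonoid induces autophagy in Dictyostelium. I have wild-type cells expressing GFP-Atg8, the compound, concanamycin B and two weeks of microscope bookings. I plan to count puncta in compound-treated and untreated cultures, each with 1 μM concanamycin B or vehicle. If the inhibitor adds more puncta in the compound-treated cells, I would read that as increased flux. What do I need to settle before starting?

The inhibitor time comes first. I am tempted by two hours, since that is about what this dose needs for a clear block. But it also mildly changes puncta numbers in atg1 knockout amoebae, and they cannot make autophagosomes. With only wild type on the slide, I would have no way to see whether part of the response was something other than canonical flux.

So I need the knockout with GFP-Atg8 in it. I will pilot one, 1.5 and two hours in both strains, with inhibitor and vehicle, on independent days. For each, I will take inhibitor minus vehicle, then weigh the knockout's change against the wild-type difference I hope to attribute to the flavonoid.

One hour will not clearly block flux, which makes 1.5 hours my starting compromise. I cannot assume the knockout is unaffected then, and a possibly incomplete block means reporting relative flux. If wild type accumulates measurably and the knockout barely moves, I will fix 1.5 hours for the flavonoid experiment and leave it there, even if longer would give prettier pictures.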